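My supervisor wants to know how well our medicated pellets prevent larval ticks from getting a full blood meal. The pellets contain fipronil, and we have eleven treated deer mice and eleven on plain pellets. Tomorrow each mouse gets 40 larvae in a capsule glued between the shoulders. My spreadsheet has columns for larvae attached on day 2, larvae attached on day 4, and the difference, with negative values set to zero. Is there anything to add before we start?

A larva can feed fully and drop off without ever being seen under the microscope. Meanwhile, dead larvae stay attached and others attach late or come into view, so a treated mouse can show an unchanged count while shedding fed ticks. Your spreadsheet would score it as fully protected. Counting only swelling larvae will not help, because some die and shrivel where they are.

The essential addition is to catch what falls off. Tonight, set up a separate wire cage over a water moat for each of the 22 mice. Infest both groups together tomorrow, and search the moats twice a day from then through day 4, going longer if any live larvae are still feeding. Give flat and replete larvae their own columns.

Average the replete counts per mouse to get C for controls and T for treated animals. Efficacy is 100 × (C − T) / C. Keep each mouse's replete larvae in a labeled vial for about eight weeks, then apply the formula to nymphs per mouse. This may raise efficacy by a few points, because some fed larvae never molt.

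Your sample size is eleven per group, however many ticks you count. Tell your supervisor how many treated mice released any replete larvae, since a single poor eater can be the source of them all. Measure fipronil sulfone in every treated mouse's plasma and set it beside that mouse's yield to see what concentration protects.

Finally, check that all controls yielded replete larvae and that you accounted for similar shares of the applied larvae in both groups, because uneven losses can bias the comparison. Use the microscope only to support death during attachment. If the collections fail and treated counts merely hold steady, report no net detachment and say that completed feeding was not measured. Even a successful capsule test will not establish how the pellets perform outdoors.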